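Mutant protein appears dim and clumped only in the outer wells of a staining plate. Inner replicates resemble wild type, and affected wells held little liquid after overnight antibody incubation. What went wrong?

The outer wells almost certainly dried out overnight. Edge wells evaporate fastest, and drying damages cells and deposits antibody in clumps. Exclude those wells, since restaining rarely rescues them. Your inner replicates suggest the mutant localizes normally.

Next time, fill the perimeter with PBS and put both mutant and wild type in inner wells. Use 50 to 100 µl of antibody per well in a 96-well plate, seal with adhesive film, and keep it level in a humid box at 4 °C. One to two hours at room temperature also works for many antibodies.

If clumps persist in wells that stayed wet, check the edge cells before fixation for evaporation stress during culture.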